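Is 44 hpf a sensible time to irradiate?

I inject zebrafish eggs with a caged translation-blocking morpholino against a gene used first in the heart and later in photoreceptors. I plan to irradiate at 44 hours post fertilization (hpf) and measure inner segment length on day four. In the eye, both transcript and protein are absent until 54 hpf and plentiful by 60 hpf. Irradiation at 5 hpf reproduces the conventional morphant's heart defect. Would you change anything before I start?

Go ahead with 44 hpf. Uncaging shortly before the stage you care about suits this gene.

The schedule has to move much earlier when the cells already contain the protein. A morpholino only stops new synthesis, so an existing supply keeps working until it decays. Retinal polarity proteins, for instance, can call for irradiation nearly a day before photoreceptors start differentiating at about 52 hpf.

Your gene has neither transcript nor protein in the eye until 54 hpf. There is no supply to run down, and the morpholino has ten hours to come free before the first message appears. Moving the exposure to 30 hpf would only raise the risk of disturbing the heart.

Use the light dose that worked at 5 hpf. Raise some injected siblings in the dark until fixation to reveal any leakage from the cage, and irradiate some uninjected fish to control for the light. Confirm the knockdown with a routine stain at 60 hpf, then count photoreceptors and measure their inner segments on day four as planned.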